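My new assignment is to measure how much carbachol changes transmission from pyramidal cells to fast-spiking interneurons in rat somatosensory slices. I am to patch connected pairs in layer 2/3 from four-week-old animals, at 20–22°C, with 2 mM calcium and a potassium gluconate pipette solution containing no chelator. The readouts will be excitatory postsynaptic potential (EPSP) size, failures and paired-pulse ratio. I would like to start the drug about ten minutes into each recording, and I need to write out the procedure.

The main thing to decide is whether the first ten minutes make a fair reference. They would not if my pyramidal cells were in layer 5A. In rat somatosensory slices under these conditions, those cells release progressively more transmitter onto fast-spiking partners during paired recording. The EPSP nearly doubles over 20–30 minutes, failures become rarer and the paired-pulse ratio drops. An inhibitory drug applied during that rise could look inactive, so there I would stimulate for half an hour before taking a baseline.

My pairs are in layer 2/3, though. That connection generally stays stable in the same preparation, at this age and temperature and with these solutions. An early baseline suits it, and adding half an hour would just make me more likely to lose a cell before the wash. The ordinary procedure will do.

First, I will patch both cells, identify the interneuron by its firing and confirm that a pyramidal spike produces an EPSP.

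Next, I will evoke two spikes at 10 Hz every ten seconds. Ten minutes of this gives me 60 baseline sweeps.

Then I will apply carbachol for ten minutes and wash it out, keeping the stimulation unchanged so that the periods are comparable. I will follow access resistance throughout and discard any recording in which it changes by more than 15%. Since carbachol can depolarize neurons, I will keep the membrane potentials at their baseline values with injected current.

Finally, I will average the first EPSP over the last five minutes of drug, including failures, and divide by its baseline average. For both periods I will also calculate the fraction of first spikes that give no response, and the paired-pulse ratio as the mean second EPSP divided by the mean first. Each pair will count as one observation, with a fresh slice for each application.

Carbachol goes on at minute ten, as planned.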